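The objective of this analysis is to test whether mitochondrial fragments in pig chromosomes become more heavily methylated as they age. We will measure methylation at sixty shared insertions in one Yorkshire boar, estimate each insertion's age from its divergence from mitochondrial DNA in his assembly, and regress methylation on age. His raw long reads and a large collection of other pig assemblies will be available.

Before assigning ages, compare each insertion's identity across many assemblies from different pipelines, locating it by its flanks and using one mitochondrial reference. Certain pig insertions are about 2% diverged in some assemblies and about 10% in most. Such a copy would enter our regression roughly five times too young and could distort the slope.

Loci that agree will be dated normally. Where a copy is several points higher in identity, we will inspect that animal's raw long reads anchored in unique flanks. A more diverged consensus will be our first candidate for dating. A matching consensus will be accepted as real. Without suitable reads, we will use the widely shared lower identity.

A reviewer asks, "What makes those copies so similar to mitochondria, and do you need to know before going ahead?"

Probably assembly or error correction replaces their bases with true mitochondrial sequence. Less likely, the animals really carry such versions. We need not know beforehand, because the reads test each case and copies of one insertion share one age either way. No age will enter the regression on an outlier alone.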